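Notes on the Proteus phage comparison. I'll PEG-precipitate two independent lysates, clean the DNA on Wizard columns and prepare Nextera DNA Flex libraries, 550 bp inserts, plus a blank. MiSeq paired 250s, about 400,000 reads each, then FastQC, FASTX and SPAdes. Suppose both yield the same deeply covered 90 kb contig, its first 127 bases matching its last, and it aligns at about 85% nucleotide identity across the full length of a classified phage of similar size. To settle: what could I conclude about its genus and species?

The first question is whether the preparation could distort the sequence being classified. PEG brings down host DNA and membrane vesicles along with virions, and Wizard resin binds DNA regardless of origin, so a blank would not reveal host carryover. However, host fragments normally assemble separately at low coverage. About 400,000 reads of 250 bases give roughly 1,000-fold coverage of 90 kb, so even substantial contamination leaves ample depth. Residual PEG, guanidine or alcohol can impair library preparation, but that reduces yield and cannot plausibly create 15% divergence in two independent assemblies.

The transposase also samples the tips of linear DNA poorly, while SPAdes leaves its own signature. Its largest k-mer for these reads is normally 127, so the matching ends are almost certainly an assembly overlap from a circular graph, as produced by terminally redundant or circularly permuted genomes. One copy should be trimmed. The overlap supports an essentially complete sequence but establishes neither a 127 bp biological repeat nor the physical termini. At about 0.14% of the genome, it cannot affect classification.

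The usual boundaries are about 70% whole-genome identity for genus and 95% for species. Since the 85% applies across the full length of similarly sized genomes, it sits comfortably between them. The phage can be assigned to the same genus as the classified relative, but to a different species. It can be proposed as a new species provided that a database search and an intergenomic comparison, such as VIRIDIC, find no other described phage at 95% or above.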